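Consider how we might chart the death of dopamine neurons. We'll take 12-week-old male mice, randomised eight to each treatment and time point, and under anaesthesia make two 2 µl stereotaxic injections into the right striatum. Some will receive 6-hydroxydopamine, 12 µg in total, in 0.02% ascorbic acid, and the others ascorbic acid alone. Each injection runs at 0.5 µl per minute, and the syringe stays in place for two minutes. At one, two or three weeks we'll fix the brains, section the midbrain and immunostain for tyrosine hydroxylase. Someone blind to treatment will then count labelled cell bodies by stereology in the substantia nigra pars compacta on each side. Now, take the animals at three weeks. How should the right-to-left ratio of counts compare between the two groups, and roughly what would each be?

We are putting a needle and 4 µl of fluid among the terminals of the neurons we will count, so could the injection itself kill them? Two narrow tracks and a slow infusion injure only a small part of the striatum, and each nigral neuron branches so widely that it readily survives losing a few terminals. Our vehicle group also receives the same injury. The toxin, by contrast, is taken up through dopamine transporters across a wide area, causing degeneration back to the cell bodies over weeks. At three weeks, we therefore expect a right-to-left ratio near 1.0 with vehicle and roughly 0.3–0.5 with 6-hydroxydopamine, a clear loss of labelled neurons attributable to the toxin.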